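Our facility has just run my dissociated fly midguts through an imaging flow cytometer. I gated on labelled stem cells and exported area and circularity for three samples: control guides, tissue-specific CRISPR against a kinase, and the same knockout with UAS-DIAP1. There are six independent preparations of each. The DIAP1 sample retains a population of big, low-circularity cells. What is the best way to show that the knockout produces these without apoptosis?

Run DIAP1 with control guides alongside the other samples before assigning that population to the knockout. DIAP1 expression can be enough to enlarge gut stem cells, so only an excess over this sample counts as evidence.

Low circularity may simply accompany the extra size. That relationship could change after dissociation, so inspect circularity versus area in each sample. If it holds, apply one narrow area gate to all four, check that gated sizes agree, and compare preparation medians. A persistent defect means protected knockout cells remain less circular than equally large DIAP1-only cells.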